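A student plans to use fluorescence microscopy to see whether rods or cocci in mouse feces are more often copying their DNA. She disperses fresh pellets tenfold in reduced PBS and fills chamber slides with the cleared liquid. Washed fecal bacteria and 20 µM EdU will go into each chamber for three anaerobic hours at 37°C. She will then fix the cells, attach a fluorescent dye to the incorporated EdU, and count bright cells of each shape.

Question 1. What will she probably see?

Almost no cells will label. Diluted fecal liquid apparently cannot sustain replication, and switching from a cytometer to a microscope does not change that.

Question 2. What should she change?

She should mix the liquid 1:1 with reduced brain heart infusion containing hemin, which labels much like pure broth. Because evidence is limited, she should verify this with pure-broth and clicked no-EdU chambers.

Question 3. What will her counts then mean?

They will show each shape's replication potential in that mixture, among cells able to incorporate EdU. They cannot establish replication within the mouse.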